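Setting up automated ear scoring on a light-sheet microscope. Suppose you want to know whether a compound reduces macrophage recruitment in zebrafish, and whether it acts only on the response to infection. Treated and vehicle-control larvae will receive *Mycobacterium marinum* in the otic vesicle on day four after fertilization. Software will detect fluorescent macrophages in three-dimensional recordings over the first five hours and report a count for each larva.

**Likely problem.** A mask fitted to the vesicle can report few macrophages despite a clear response. In day-four larvae, macrophages gather around the infected vesicle during these hours, and even perfect cell detection will not count them if the mask excludes them. Entry is poorer than on day three. That comparison rests on limited qualitative imaging, and its cause is unknown.

**First check.** Before building the mask, record infected and mock-injected untreated wild types from one to five hours. Include the neighbouring tissue in all three dimensions and inspect the uncropped volumes. Find where infected larvae have more macrophages than mocks. This matters most, because tissue left out of the recording cannot be scored later.

**If many recruits lie outside.** Try the following measure, which has not been validated.

1. Add a shell around the vesicle mask, covering the region of excess cells.
2. Save its width before comparing compound with vehicle.
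3. Export interior and shell counts separately, assigning each cell once, and add them.
4. Compare each treatment with its own mocks to account for resident cells and those drawn by the puncture.
5. Rerun with thinner and thicker shells to see whether the conclusion survives.

**If recruitment is reduced.** Compare total macrophage numbers and test an unrelated attractant, such as leukotriene B4. Normal results argue against depletion or a general inability to move, but leave wound responses open. Amputate the tail fins of uninfected treated and control larvae on day three and count recruits four hours later. Do this even if a chemical injury assay looks normal, because injury assays can disagree. Describe specificity only for the stimuli tested.

**Decision.** Report the combined count, with both components, if the conclusion is stable across widths. Otherwise, inject on day three and count within the vesicle four hours later, when that boundary works.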